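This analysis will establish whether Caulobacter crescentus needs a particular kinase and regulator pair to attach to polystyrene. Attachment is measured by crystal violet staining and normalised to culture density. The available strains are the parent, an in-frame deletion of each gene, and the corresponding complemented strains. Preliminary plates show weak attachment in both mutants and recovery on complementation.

Every available mutant still makes half of the pair. That leftover protein might itself weaken attachment, and complementation would reverse this as well. Because the possibility is little studied, we will test it by staining an unmarked double deletion on the same plates as the parent and singles.

The double will decide our conclusion. We will call the system required for normal attachment if the double is impaired and both genes together rescue it. We will call it dispensable here if the confidence interval excludes a prespecified meaningful reduction. Otherwise, the question stays open.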